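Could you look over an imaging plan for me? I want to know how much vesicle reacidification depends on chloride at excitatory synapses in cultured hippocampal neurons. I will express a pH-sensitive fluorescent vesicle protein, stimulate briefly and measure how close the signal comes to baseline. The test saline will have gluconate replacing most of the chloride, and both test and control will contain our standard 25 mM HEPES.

The pairing of gluconate with 25 mM HEPES is what catches my eye. Together they leave recycled glutamatergic vesicles incompletely acidified, which low chloride by itself does not do. Your control will recover fully in that same buffer, making the comparison look deceptively clean.

Prepare gluconate saline with 5 mM HEPES and methanesulfonate saline with 25 mM, plus a normal-chloride partner at each buffer concentration. Either change lets fluorescence return to baseline, although acidification stays slow. Report the slowing shared by the two substitutes as your chloride effect.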